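When screening a probiotic Escherichia coli or a related gut bacterium for safety, it is natural to grow it in LB, expose it to human serum and take killing as reassurance. The growth medium can reverse that verdict. E. coli Nissle 1917 is very susceptible to pooled human serum after growth in LB, but after growth in M9 glucose it resists the serum and multiplies dozens of times over within three hours. Uncultured Nissle from the feces of mono-colonized mice also resists serum, resembling the M9 culture. Why either condition protects it is unknown, so don't assume that they act the same way.

Grow every strain in M9 with 0.5% glucose and 1 mM thiamine as well as in LB, for 24 hours at 37 °C with shaking. This exposes resistance that LB alone misses, and it is the place to start with related bacteria. Wash the cells in PBS, adjust to 2 × 10⁷ cells/mL and add 25 µL to 75 µL of pooled human serum. Count colony-forming units at zero and after three hours of static incubation at 37 °C, reporting growth as well as killing.

For confirmation, gut-derived cells work in the same assay. Collect feces from germ-free mice colonized with a single strain for five days, remove debris with a slow spin and test the bacteria without culturing them. Cells frozen at −80 °C in PBS with 20% glycerol and 0.1% cysteine are usable.

The effect depends on the strain. Klebsiella pneumoniae MH258 resists serum after either medium but multiplies more after M9, while Klebsiella ARO112 survives and multiplies little after either. Survival after LB is enough to flag a strain, but killing after LB alone cannot clear it. M9 is not a general stand-in for the gut, as urease activity, siderophore levels and plasmid loss can differ between cultures and fecal samples. It isn't established whether the serum shift extends to other media, Gram-positive probiotics or cells from a complex microbiota, an inflamed gut or humans, or whether it predicts bloodstream infection.

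Run Nissle from both media alongside your candidate. If Nissle does not reverse, check the serum activity, inoculum and medium before trusting any killing you see. If your candidate survives serum after growth in M9, treat it as potentially serum resistant, however thoroughly it is killed after LB.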